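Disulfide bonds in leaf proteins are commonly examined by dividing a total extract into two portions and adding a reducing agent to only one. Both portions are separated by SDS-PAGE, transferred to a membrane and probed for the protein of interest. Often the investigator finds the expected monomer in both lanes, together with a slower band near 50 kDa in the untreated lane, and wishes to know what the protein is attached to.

The first candidate for such a band is the Rubisco large subunit, which dominates leaf extracts at 50–55 kDa. Omitting reductant can increase its nonspecific antibody signal, so background can mimic a reducible complex. Stain the membrane for total protein, overlay the antibody image, and provisionally regard a band matching Rubisco in position and shape as background. Then probe unreduced extract from a target knockout, where persistence shows that the band is off-target. This control is needed for each antibody, because the effect is sparsely documented and true complexes can comigrate.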